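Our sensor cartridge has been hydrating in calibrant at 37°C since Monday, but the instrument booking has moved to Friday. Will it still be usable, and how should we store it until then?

It will probably work if the sensors have stayed submerged, although four days exceeds the usual recommended maximum of about 72 hours.

- Top up with calibrant now, replace the lid and seal the edges with Parafilm, since evaporation is the main risk.
- Store it level and dark at 4°C, without letting it freeze.
- On Thursday evening, unwrap it, replace the calibrant and return it to a humidified 37°C incubator without CO2.

Hydrate a spare on Thursday too, if you have one, and calibrate on Friday early enough to switch. Use the spare if the original has dried out, shows salt crystals or cloudy calibrant, or fails calibration. For irreplaceable samples, I would use the fresh cartridge regardless.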